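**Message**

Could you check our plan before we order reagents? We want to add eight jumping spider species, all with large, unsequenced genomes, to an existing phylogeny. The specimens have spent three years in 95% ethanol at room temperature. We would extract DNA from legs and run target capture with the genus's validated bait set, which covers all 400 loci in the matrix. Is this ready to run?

**Reply**

Choosing DNA for preserved animals sometimes means that a more direct signal has been given up for dead. That is costly when remnants survive and carry information that the substitute misses. Spiders stored like yours can retain enough RNA to yield thousands of coding genes, whereas capture confines you to baited loci.

However, your baits cover every locus you need, so that restriction costs you nothing. Capture also works routinely on DNA from ethanol-preserved tissue. Go ahead with the leg extractions, prepare indexed libraries, hybridise them to your baits, and add the assembled loci to the matrix.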